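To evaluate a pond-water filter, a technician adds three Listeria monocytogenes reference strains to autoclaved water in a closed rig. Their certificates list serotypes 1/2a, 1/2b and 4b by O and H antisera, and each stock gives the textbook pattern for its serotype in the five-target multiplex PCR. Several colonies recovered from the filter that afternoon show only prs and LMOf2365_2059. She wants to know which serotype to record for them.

First list the strains that could have produced the bands. In natural water, prs plus LMOf2365_2059 can come from 1/2b, 3b or 7, from a 4b clone lacking LMOf2365_1900, or from 1/2a strains that lost lmo0737 and gained LMOf2365_2059. Wild isolates therefore need sequencing or full serology. This water was autoclaved, however, so the only candidates are the three added strains. Their serotypes and patterns are known, and just one gives this pair. It follows that the colonies are the 1/2b strain. Record them as 1/2b without further testing.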